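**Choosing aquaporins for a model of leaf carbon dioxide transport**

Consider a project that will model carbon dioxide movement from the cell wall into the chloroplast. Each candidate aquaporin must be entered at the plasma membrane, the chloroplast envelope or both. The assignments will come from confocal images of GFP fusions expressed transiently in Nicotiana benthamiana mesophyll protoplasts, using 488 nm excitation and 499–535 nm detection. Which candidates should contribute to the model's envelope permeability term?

The envelope assignments depend on green signal at the edge of a chloroplast, exactly where these cells can fluoresce without any GFP. This intrinsic rim resembles a labeled membrane and survives higher resolution. It is tempting to trust it because chlorophyll emits red light and fills the organelle, but doing so can put a plasma membrane protein into the wrong part of the model. Chlorophyll bleed-through, flavins and carotenoids are all unconfirmed explanations, so red-channel subtraction is not a dependable correction.

1. **Test doubtful rims by fluorescence lifetime.** This is the decisive measurement. On Leica's FAST FLIM, select a ×40 water objective (NA 1.1), 473 nm excitation, 493–550 nm detection and 10 line accumulations.

2. **Compare with certain GFP.** A labeled plasma membrane serves well. If no rim component shares its lifetime, record no detectable envelope GFP, which allows for traces below detection.

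3. **On other systems, or without lifetime hardware, measure the background.** Give GFP-free cells the same treatment, including Agrobacterium infiltration, since stress can shift autofluorescence. Compare many cells from two preparations at identical settings. Standard imaging suffices if control rims are absent or far weaker. Otherwise, those images cannot justify an envelope entry. This comparison gauges background without revealing its pigment.

4. **If the rim is still doubtful and lifetimes are unavailable, change wavelengths.** Scan excitation and emission, then reimage, beginning with 482 nm excitation and 525–542 nm detection. Clean images are obtainable this way, though the advantage over standard settings has not been checked on the same instrument. Verify that real GFP stays bright, as a narrow band may conceal faint signal.

5. **Confirm the position.** Use markers to distinguish the envelope from the cytosol and membranes pressed against it. Genuine envelope proteins exist, and immunogold labeling can provide independent support.

Include a candidate in the envelope term only when its rim is distinct from, or clearly stronger than, chloroplast background and sits on that membrane. Enter every other candidate at its unambiguous location alone.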